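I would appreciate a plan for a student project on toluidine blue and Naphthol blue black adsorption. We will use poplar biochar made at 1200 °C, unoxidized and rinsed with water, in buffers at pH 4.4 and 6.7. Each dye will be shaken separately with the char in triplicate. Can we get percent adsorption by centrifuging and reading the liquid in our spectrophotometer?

Yes, you can. Such readings become unreliable when biochar has been oxidized with concentrated nitric acid or a harsh nitric/sulfuric treatment. Those materials can color the liquid brown and move these dyes' bands, so that absorbance at the usual peak misrepresents the dye remaining. Your poplar char is unoxidized, and at both of your pH values it gives usable results by ordinary supernatant absorbance.

Have the students prepare standards for each dye in each buffer. Alongside the triplicates, run dye without char and char without dye, keeping volume and shaking time constant. Centrifuge well enough to clear the fine particles and record the spectra. Take the absorbance at each dye's normal maximum, subtract the char-only blank, and convert to concentration with the matching calibration. If a sample is above the linear range, dilute it and its blank equally in the same buffer, and allow for that dilution.

Percent adsorption is 100 × (ci − cf)/ci, where ci is the concentration supplied and cf is the corrected concentration remaining. Run the project as designed, and report the mean and spread for each dye at each pH.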